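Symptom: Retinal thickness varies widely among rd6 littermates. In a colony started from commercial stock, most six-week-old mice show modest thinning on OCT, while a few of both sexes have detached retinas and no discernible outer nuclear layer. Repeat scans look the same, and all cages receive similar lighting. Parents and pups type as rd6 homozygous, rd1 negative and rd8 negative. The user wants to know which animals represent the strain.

Likely cause: The severe pups may be homozygous for *Pde6b* rd10, which turns slow rd6 degeneration into early photoreceptor loss. A negative rd1 result covers exon 7, whereas rd10 lies in exon 13.

Remedy: Sanger sequence exon 13 for c.1678C>T in the pups, their parents and all founders. Expect T alone on the coding strand in severe pups and C/T in their parents. Simply removing outliers leaves carriers behind, so rebuild from rd6 homozygotes with C alone. Image new litters at four and six weeks to catch anything genotyping has missed.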